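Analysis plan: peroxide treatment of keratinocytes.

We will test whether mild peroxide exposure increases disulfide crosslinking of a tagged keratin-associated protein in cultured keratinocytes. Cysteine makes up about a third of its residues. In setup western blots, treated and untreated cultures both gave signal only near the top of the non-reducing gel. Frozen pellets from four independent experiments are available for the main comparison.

A subunit runs as oligomer whether one disulfide attaches it or many. Non-reduced lanes can therefore match despite unequal crosslinking, and complete reduction erases the difference too. We will compare partially reduced samples, in which lightly attached subunits should be released first.

Pellets will be lysed without reductant in 100 mM N-ethylmaleimide to block free thiols. One pair of lysates will be divided into SDS buffers containing 0, 1, 4, 10 and 30% β-mercaptoethanol. This range is untested, and extends so high because the customary 4% may only partly reduce such a protein. Protein concentration, time in buffer and heating (98°C, ten minutes) will be identical.

Treatments will run in adjacent lanes at each dose, and transfer will include the wells. The outcome is oligomer/(monomer + dimer + oligomer). We will fix a dose at which untreated cells show clear monomer and oligomer, then apply it to the remaining experiments.

Oligomer must fall with dose, and any difference must keep its direction across informative doses. Results will be reported as resistance to reductant, an indirect indicator of crosslinking.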